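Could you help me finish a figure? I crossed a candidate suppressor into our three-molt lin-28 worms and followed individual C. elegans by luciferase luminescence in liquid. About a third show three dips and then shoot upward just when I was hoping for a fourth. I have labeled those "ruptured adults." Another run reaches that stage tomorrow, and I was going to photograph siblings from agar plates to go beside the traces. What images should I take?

Photograph the heads of worms from tomorrow's wells. A rise replacing a dip can mean a molt with unshed pharyngeal cuticle, and agar-grown siblings may lack the defect entirely. Stop after the rises, recover animals by well, and include same-genotype worms with normal traces. Using differential interference contrast, look for cuticle attached through the mouth plug or a partly extracted pharynx, then check for vulval extrusion. Withhold "ruptured" and "dead" meanwhile, as this pattern is unverified in your strain. Confirmed shedding failure means a fourth molt was attempted, indicating partial suppression.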